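At first glance I would have called a brightly stained nerve ending healthy. My reading says otherwise: after one kind of antibody injury in mice, the filaments shatter but keep staining. Brightness then hides the damage, along with the benefit of any treatment that prevents it.

I would also have called any CD3-positive cell a T cell. However, natural killer cells take CD3 from activated T cells during contact, and so get excluded from their own count. In each case, the label is present without the thing that it is supposed to certify.

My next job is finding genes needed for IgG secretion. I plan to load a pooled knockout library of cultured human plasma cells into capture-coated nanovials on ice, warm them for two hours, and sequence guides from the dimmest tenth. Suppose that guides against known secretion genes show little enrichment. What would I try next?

I would be looking for rare failures among active neighbours, using a persistent, transferable label. Failures can then pass for successes. A knockout's nanovial could acquire IgG as the killer cell acquires CD3, though through the liquid, and look as intact as the shattered nerve. It would escape my dim gate, and I would dismiss a gene that matters.

Those fields can change how they score cells, but I cannot gate away borrowed IgG. I'll add unconjugated soluble anti-IgG at about 25 µg/mL before cells and nanovials meet, since ice leaves some release. I'll rinse it out before warming, and cut capture to about 30 minutes so that partial defects aren't hidden by saturation. If these were the problems, my control guides should become enriched.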